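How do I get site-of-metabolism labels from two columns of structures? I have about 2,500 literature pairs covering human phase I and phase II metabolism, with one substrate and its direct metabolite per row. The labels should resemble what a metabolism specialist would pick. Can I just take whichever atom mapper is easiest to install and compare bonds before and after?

The choice of mapper matters considerably. Use maximum common substructure (MCS) alignment. With co-reactants missing, expect RXNMapper to give close to 20 percentage points fewer exact labels and roughly triple the partly correct ones. It probably suffers because it maps existing atoms onto added atoms that have no recorded source. LocalMapper is about level with MCS. This ranking comes from one database and should not be applied to balanced synthetic reactions.

Specialists mark where a reaction starts, so add chemical rules:

1. Set aside multistep records, simultaneous transformations and chiral inversions. Standardise charges and tautomers, compare heavy-atom counts and test subgraph containment.
2. Detect glutathione conjugates first, since bond orders may shift, and label the atom receiving sulfur. For other larger metabolites containing the substrate, label atoms gaining a neighbour. For carnitine conjugates, use the carboxyl carbon.
3. For smaller metabolites contained in the substrate, label the departing carbon at the cut, or the retained neighbour if a heteroatom leaves. For ester hydrolysis, use the carbonyl carbon, or the phosphorus or sulfur of inorganic esters.
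4. Class everything else as complex. Oxidative dehalogenation takes the halogen-bearing carbon, epoxide hydrolysis both carbons, and lactone hydrolysis the carbonyl carbon. If skeletons match completely, label changes in hydrogen count or charge. Otherwise, loosen the MCS and label changed environments.
5. Add symmetry-equivalent atoms and log the rule used.

Concentrate manual review on complex cases, where roughly one in five may be wrong. Also check a random sample of n = 1.96²p(1−p)/e² rows, about 140 for expected accuracy p = 0.9 and margin e = 0.05.

Use that sample to compare mappers, reporting exact, partial and neighbour-only fractions separately. Counting any overlap can make RXNMapper look best. Inspect partial matches for old atoms placed in new groups, and add rules for errors that recur.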